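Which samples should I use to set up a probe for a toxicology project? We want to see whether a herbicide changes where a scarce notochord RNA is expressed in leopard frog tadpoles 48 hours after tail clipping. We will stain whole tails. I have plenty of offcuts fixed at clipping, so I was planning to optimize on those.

Use untreated 48-hour tails. Offcuts have an exposed notochord that stains easily, so conditions that suit them can miss real expression once epithelium seals the wound. Keep them as positive controls.

For the healed tails, try proteinase K for 15 minutes, PBS with 0.2% Tween for 10 minutes per wash, and BM Purple containing levamisole for about 24 hours. This borrows from sparse Xenopus evidence, so ease off if tips disintegrate or sense controls darken. Verify any apparent herbicide effect by probing sections.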